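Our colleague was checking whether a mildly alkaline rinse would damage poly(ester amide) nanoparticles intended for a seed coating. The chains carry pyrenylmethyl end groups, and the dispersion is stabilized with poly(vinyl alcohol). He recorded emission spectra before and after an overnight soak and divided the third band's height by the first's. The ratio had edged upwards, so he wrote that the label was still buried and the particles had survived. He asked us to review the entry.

These spectra come from labels that report polar surroundings even in intact particles, possibly because of backbone groups or absorbed water. The ratio starts near 0.61, about where pyrene in water reads, and hydrolysis lifts it to roughly 0.67–0.69. He was waiting for a fall, but his increase points towards damage.

He should repeat the soak with frequent readings, exciting at 339 nm and calculating R = I(387 nm)/I(376 nm) at one temperature. He should then subtract the intact value. A gradual gain of about 0.03–0.08 that is missing from particles in plain water indicates degradation. A reading just after mixing will reveal any direct effect of the rinse.

The evidence covers only a few related polymers, so he should establish his own material's direction and range with 2 mM NaOH for 24 hours at 37 °C. R can also crest before breakdown finishes and then partly subside, as it can with protease. If he compares rinses, he should time any peak, because one overnight value cannot show how far damage has gone.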